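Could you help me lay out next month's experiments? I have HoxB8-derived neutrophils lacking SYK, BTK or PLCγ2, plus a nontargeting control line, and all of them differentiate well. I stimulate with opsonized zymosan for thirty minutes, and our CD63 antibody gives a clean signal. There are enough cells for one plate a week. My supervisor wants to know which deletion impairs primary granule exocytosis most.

Most people would start by comparing each knockout's stimulated CD63 with the control line. However, other vesicles carry CD63 too, and a line that secretes no granule contents can keep something like half its staining. The discrepancy differs between pathways and is too poorly mapped to predict, so let released myeloperoxidase (MPO) decide.

Spend week one piloting zymosan on control cells. MPO may only double, and its scatter will tell you whether three independent repeats suffice.

Then plate all four lines with and without zymosan, because these deletions can reduce CD63 even at rest. Afterward, chill, spin and freeze the supernatants at −80°C with protease inhibitors for MPO ELISA. Stain intact cells for CD63, Ly6G and viability, rejecting conditions with substantial death.

Divide each knockout's MPO increase over its own resting wells by the control line's increase. Subtract that ratio from one, multiply by 100, and rank the averages.

Score CD63 likewise, and confirm any disagreement with elastase. Finally, check zymosan uptake, since poor ingestion could also reduce secretion.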